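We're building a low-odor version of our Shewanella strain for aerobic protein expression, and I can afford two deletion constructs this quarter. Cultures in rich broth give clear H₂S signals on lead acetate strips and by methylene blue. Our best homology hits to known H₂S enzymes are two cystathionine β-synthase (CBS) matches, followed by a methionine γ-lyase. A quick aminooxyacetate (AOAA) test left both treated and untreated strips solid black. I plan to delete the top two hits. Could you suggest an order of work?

Check which reaction each hit is annotated to catalyze before buying either construct. Strong bacterial CBS matches frequently turn out to be CysK and CysM, which capture sulfide to build cysteine. Release is production less consumption, so deleting them could give you a smellier strain, even in rich broth.

Your black strips could be hiding that warning. AOAA attacks the pyridoxal phosphate these enzymes need, so expect it to increase H₂S if the γ-lyase remains active. Repeat with untreated, 50 μM AOAA and 7.5 mM propargylglycine cultures, reducing culture volume until control strips are only light brown. Quantify with methylene blue and divide by cell density.

If AOAA raises output and propargylglycine lowers it, keep the cysteine synthases and delete the γ-lyase first. Confirm by complementation. Then supply that mutant with 10 mM cysteine to investigate remaining producers before choosing your second construct.

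Support for the AOAA effect is limited to one species, and its target is inferred. A cysK deletion and complement would test it in yours.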